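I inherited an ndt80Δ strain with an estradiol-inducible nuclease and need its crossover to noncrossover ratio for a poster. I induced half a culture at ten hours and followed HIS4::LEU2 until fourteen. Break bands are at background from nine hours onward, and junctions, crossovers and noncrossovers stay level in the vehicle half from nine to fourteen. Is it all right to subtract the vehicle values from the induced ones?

Yes, go ahead. Subtraction misleads when arrested cells are still making breaks, because the nuclease probably cuts young intermediates that would otherwise become noncrossovers, inflating the apparent crossover bias. Your breaks were at background before induction and your control stayed level, so that supply is absent.

Using percentages of lane signal at fourteen hours, divide (induced crossovers − vehicle crossovers) by (induced noncrossovers − vehicle noncrossovers). A result near one indicates unbiased resolution of the accumulated junctions at this hotspot, and a much higher result indicates crossover bias.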